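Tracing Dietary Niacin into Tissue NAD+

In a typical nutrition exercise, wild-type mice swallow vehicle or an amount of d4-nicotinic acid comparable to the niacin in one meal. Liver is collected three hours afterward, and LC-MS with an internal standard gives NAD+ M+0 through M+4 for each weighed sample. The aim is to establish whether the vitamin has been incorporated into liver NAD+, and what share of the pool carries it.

Measuring labeled NAD+ directly is appropriate here. That approach can mislead when NAD synthetase is blocked and a large dose builds up nicotinic acid riboside in tissue rich in BST1. This enzyme then replaces the labeled base with endogenous nicotinamide, so the resulting NAD+ is unlabeled. These mice, however, are wild types. Their synthetase works, and a meal-sized dose follows the Preiss–Handler pathway, which keeps the ring.

First correct the isotopologue signals for natural abundance, using the vehicle samples to check for background interference. Convert the signals to amounts per gram of liver. For each mouse, add M+1 through M+4 to obtain labeled NAD+, and divide by the sum of M+0 through M+4 to obtain the labeled share. Expect the label mainly at M+3, since redox cycling removes one of the four deuteriums.

Report the mean amount and share with confidence intervals. Label clearly above background demonstrates incorporation, and the share describes how much of the pool contains a ring from the dose at three hours.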